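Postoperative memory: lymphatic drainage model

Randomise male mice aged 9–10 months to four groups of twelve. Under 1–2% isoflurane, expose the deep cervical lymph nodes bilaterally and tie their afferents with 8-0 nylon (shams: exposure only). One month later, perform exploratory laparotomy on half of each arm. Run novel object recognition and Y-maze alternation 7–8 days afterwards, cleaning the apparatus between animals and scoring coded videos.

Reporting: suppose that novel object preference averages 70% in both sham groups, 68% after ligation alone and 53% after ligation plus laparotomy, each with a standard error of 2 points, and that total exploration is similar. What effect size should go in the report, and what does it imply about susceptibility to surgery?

Report an interaction of −15 percentage points, with a 95% confidence interval of roughly −23 to −7. Prior ligation made these mice susceptible to a recognition memory deficit after an operation that otherwise had no detectable effect.

Laparotomy changed preference by 0 points in shams and by −15 points in ligated mice. The difference between these changes draws on four independent means, so its standard error is √(4 × 2²), or 4 points. This gives t = 3.75 on 44 degrees of freedom, and p of about 0.0005. At 53%, the combined group is close to the chance level of 50%, and its similar total exploration argues against simple inactivity.

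Could the tied lymphatics have caused brain swelling that accounts for the poor score? If so, mice given ligation alone should also perform badly, since they have had the same obstruction for the same five weeks. They score 68% against 70%, well within sampling error. Substantial swelling is also unlikely because fluid can still leave by other routes. Any fluid disturbance that emerged only after laparotomy would be a mechanism for the susceptibility, and would leave the conclusion intact.

Present all four means with the interaction from a two-way ANOVA, and analyse Y-maze alternation separately in the same way. The report can state that laparotomy reduced novel object preference by 15 points more in ligated mice than in shams.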